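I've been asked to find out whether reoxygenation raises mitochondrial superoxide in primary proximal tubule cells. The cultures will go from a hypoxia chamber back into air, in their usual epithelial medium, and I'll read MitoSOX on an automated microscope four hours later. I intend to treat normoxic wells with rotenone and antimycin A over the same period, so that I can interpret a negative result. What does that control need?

The control needs its medium tested first. In some renal carcinoma lines, 4–6 hours of these inhibitors scarcely lifts MitoSOX with glucose but lifts it sharply without, while deprivation alone does little. Even that differs by laboratory, and primary tubule cells may behave otherwise. Still, one dim control well wouldn't justify blaming my stain.

I'll make my medium with and without glucose, and give each version vehicle or inhibitors for four hours. I'll borrow the carcinoma doses, 0.5 µM rotenone and 100 µM antimycin A, watching for cell loss because that antimycin level is so high. Then I'll load 5 µM MitoSOX for 30 minutes, wash with PBS and image at fixed settings.

I must mask dead cells, especially as glucose starvation kills those with abundant SLC7A11. A far-red marker will avoid the overlap I'd get from propidium iodide.

For each medium, I'll compare median live-cell intensity against its own vehicle. A clear rise with glucose means I keep my usual medium. If it appears only without glucose, I'll run the control pair glucose-free and leave the reoxygenation wells in their normal medium.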